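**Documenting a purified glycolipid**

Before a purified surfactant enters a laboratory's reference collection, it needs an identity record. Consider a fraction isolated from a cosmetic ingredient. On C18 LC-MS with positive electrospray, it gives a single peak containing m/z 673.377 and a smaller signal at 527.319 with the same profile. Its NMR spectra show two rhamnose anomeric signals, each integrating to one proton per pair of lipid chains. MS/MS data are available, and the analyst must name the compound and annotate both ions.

Coeluting ions one rhamnosyl residue apart usually represent one compound. The heavier is not automatically the parent, since mono-rhamnolipids can apparently acquire a second rhamnose in the source. That concern arises when a faint di-rhamnolipid ion tracks a dominant mono-rhamnolipid ion without independent evidence of a second sugar. In this fraction, NMR shows two rhamnoses per molecule in material that has never been electrosprayed. The ordinary reading of a parent and its fragment is correct, and the record is completed as follows.

1. Verify the formula. The sodium adduct of Rha-Rha-C10-C10 has a calculated m/z of 673.3770. The measured value should agree within the instrument's normal tolerance.

2. Account for the lighter ion. Subtracting one rhamnosyl residue, 146.0579 Da, gives 527.3191. Its matching profile is what sugar loss in the source predicts. Mono-rhamnolipid actually present in the vial would normally form a separate, later peak.

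3. Assign the chains from the MS/MS spectrum of 673.377. Look for a loss of 170.131 Da, giving an ion near m/z 503.246. This indicates a terminal saturated C10 unit. The other chain follows by difference and, for this formula, would also be saturated C10.

4. Enter one compound. If the chain loss is present, name it Rha-Rha-C10-C10, citing NMR for the sugar count and MS/MS for the chains. Annotate 527.319 as an in-source fragment, and do not list it as an impurity.

5. File the supporting details. Include the column, gradient, retention time, source settings and spectra, so that later users can compare their own runs. Note that the fragment's relative intensity may vary between instruments and that NMR can miss trace components.

No dilution series or further purification is needed to decide which ion is the parent.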